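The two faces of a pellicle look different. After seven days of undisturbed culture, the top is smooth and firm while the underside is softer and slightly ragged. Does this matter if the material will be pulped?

No, that difference is normal and hardly matters for pulp. New cellulose forms at the air surface, making the top dense, while the underside is the older, looser material. Blending mixes the two.

Use the whole thickness so that batches stay comparable. Cut it into roughly 1 cm pieces, treat with 0.1 M NaOH at 80 °C for an hour or two, repeating if still coloured, and rinse to neutral. Blend in water at about 0.5% dry solids. The firm skin breaks up last, so check a diluted spoonful against a dark background and continue if you see flakes.

Keep the material wet and refrigerated before and after pulping, because dried cellulose is very hard to redisperse.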